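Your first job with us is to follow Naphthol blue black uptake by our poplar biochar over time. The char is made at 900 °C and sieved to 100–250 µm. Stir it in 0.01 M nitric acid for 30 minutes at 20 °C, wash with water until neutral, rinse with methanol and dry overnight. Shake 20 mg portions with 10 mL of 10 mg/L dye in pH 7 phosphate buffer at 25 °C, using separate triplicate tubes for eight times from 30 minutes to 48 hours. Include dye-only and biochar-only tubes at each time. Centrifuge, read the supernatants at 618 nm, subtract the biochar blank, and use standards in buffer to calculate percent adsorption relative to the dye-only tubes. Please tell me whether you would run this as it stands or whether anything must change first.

We want loss of color to mean uptake by the char, so let's consider what else could change the reading. Char made at 900 °C can carry alkaline ash that shifts the pH, but we have an acid wash, a rinse to neutrality and a buffer. Nitric acid can oxidize carbon, although 0.01 M for half an hour at 20 °C is too mild for substantial oxidation to be a concern. Overnight drying should remove the methanol.

Dye could fade or stick to the tubes, but our matched dye-only tubes account for that. Fines and leached material could add absorbance at 618 nm, which centrifugation and the biochar blanks address. Phosphate may compete with this anionic dye, but it is constant throughout and simply part of the conditions we report. Separate tubes also mean that sampling never changes the ratio of solid to liquid.

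Can we measure the decline? Assuming a 1 cm cell and a typical absorptivity, our starting absorbance should be roughly 0.5 to 1, which leaves a useful range below it.

That leaves the timing. Each tube contains 0.1 mg of dye and 20 mg of char, so complete removal corresponds to 5 mg/g. This is a modest loading, and a very effective sorbent might finish before our first sample. However, we have a bulky anion diffusing into fairly coarse grains with no activation step, and much of their internal area may be in pores too narrow for it. Nothing given establishes such rapid uptake, and 30 minutes to 48 hours is a sensible window for diffusion into these particles. The first run will itself tell us the rate, using only about a gram of char.

We can be fairly confident that this design will give an interpretable uptake curve, so we should run it as it stands.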